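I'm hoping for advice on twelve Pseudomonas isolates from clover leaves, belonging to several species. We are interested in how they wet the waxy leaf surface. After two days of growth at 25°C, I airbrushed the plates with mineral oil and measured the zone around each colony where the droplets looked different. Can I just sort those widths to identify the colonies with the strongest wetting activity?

These zones form when surfactant travels outward and changes how oil sits on agar. Width therefore reflects mobility too, and an active but poorly soluble product may rank low. How often that happens is unknown, so test every isolate's extract as well.

Vortex an unsprayed colony in 500 µL of sterile water for 10 seconds. Put 20 µL on flat Parafilm and measure its diameter after one minute against water and 1% SDS. Wider drops mean more recoverable activity. Rank colony activity by drops, report zones separately as reach, and retest disagreements.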